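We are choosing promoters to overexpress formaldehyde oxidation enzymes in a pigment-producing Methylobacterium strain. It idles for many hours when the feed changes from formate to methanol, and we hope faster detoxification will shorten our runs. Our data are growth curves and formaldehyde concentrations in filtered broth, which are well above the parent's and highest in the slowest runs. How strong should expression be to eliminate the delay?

All your formaldehyde values come from filtered broth, while the enzymes would act inside cells. Leaky cells can raise broth levels severalfold, even in step with the delay, without any internal excess. Faster detoxification might then accomplish little, so settle this before cloning.

1. Switch producer and parent to methanol at about OD600 0.2, which provides enough material during the lag.
2. At intervals of two to three hours, take colony counts and harvest 5 mL. Remove every drop of broth, keeping it for formaldehyde and formate assays.
3. Disrupt each pellet by bead-beating in a small, measured volume of cold Tris-saline, and spin out the debris.
4. Quantify formaldehyde with Purpald and periodate at 550 nm, using fresh standards.
5. Multiply by the resuspension volume, then divide by the product of cell number and mean cell volume.

If the producer exceeds the parent internally as its counts fall, screen a range of promoter strengths. If it matches the parent and survives while shedding formaldehyde and formate, investigate carbon retention first. These patterns rest on correlations in few mutants, so verify that your eventual change shortens the lag.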